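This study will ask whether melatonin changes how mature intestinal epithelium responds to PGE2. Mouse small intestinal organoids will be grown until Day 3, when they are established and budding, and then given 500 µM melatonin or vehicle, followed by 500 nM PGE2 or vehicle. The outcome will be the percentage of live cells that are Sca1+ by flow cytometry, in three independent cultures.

The analysis will use the Day 3 cultures as designed. Culture age causes a false negative when the aim is to discover whether a compound can enhance PGE2 at all: melatonin does so after Day 1 pretreatment but not after Day 3 pretreatment, while PGE2 alone works at both ages. Here the subject is mature epithelium. An absence of enhancement in established organoids answers that question whatever its cause, so no earlier arm is required.

All four conditions will be harvested together and gated identically. We will first confirm that PGE2 raises the Sca1+ percentage above vehicle. For each culture, we will then calculate the interaction as combination minus melatonin alone minus PGE2 alone plus vehicle. A value above zero means that the joint effect exceeds the sum of the separate effects.

We will present the three values with their mean and confidence interval, treating the independent culture as the unit of replication. If PGE2 works and melatonin adds no enhancement, we will report that finding for established organoids at this dose.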